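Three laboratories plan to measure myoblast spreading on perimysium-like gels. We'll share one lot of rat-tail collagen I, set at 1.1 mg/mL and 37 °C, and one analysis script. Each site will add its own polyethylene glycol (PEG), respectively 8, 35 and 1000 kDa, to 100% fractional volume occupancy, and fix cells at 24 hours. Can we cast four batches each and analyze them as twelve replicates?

Variation between collagen lots is the usual fear, but your shared lot removes it.

I'm more concerned that you are treating additives as interchangeable because they match on one number. Polymers that take up equal space can still differ in how much they slow movement, so structures growing among them may turn out differently.

Your first site should get bundles, the second intermediate fibers, and the third short microfibers. Pooling would average three different matrices and dilute any response to bundles. A site term in the analysis wouldn't rescue you, because laboratory and PEG size would be inseparable.

For long, thick, perimysium-like bundles at this occupancy, everyone needs 8 kDa. Longer chains move the fibers toward the very fine mesh of uncrowded collagen, possibly because the mixture is more viscous. Nor should you standardize on gelation at 4 °C, which enlarges fibers less.

Distribute one lot of 8 kDa PEG, and pilot final concentrations around 200 mg/mL. Have every site mix the agreed double-strength stock 1:1 with neutralized collagen, incubate for an hour, and wash twice with PBS. Once confocal widths and lengths agree across sites and with tissue, run your twelve batches, with site as a blocking factor.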